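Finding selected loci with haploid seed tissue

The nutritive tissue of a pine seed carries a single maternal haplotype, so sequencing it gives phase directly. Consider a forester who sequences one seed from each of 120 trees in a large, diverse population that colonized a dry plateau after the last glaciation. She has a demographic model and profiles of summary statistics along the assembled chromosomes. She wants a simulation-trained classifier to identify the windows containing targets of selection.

In long-lived trees, favored alleles may remain unfixed. Classifiers trained only on fixation mostly assign such hard sweeps to linked classes, rarely to soft, however well centered they are.

The remedy is to supplement the five standard classes with partial hard, partial soft and their linked counterparts. Simulate roughly 2,000 regions each under the demographic model, ending partial sweeps at frequencies from 0.20 to 0.99. Retraining typically recovers most partial hard sweeps while preserving accuracy on the original classes. Findings are not unanimous, so test both classifiers on withheld simulations, class by class.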